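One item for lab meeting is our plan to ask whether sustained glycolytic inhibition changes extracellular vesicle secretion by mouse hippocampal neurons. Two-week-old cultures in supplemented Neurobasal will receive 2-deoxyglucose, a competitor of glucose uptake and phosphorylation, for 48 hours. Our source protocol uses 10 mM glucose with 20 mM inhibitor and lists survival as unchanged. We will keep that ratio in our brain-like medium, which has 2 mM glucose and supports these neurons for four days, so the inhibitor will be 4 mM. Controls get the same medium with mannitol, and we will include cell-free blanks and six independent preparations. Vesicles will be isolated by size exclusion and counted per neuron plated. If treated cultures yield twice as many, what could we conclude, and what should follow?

Let's start with what else could double a particle count. Mannitol covers the osmotic load, the blanks cover particles from the supplement, and six preparations make a fluke unlikely. Could the controls run out of glucose? The medium supports these neurons for four days, so starvation within two seems improbable.

Now, does keeping the ratio keep the treatment the same? It roughly preserves the competition, but the ratio only fully determines glucose use when transport and phosphorylation are saturated. As I know it, the main neuronal transporter is half saturated at around one to two millimolar, so we are leaving that range. Brain-like media also tend to permit more firing than Neurobasal, which raises energy demand. The inhibitor could therefore turn a tolerable shortfall into a lethal one. Our two reassurances don't cover this, because the protocol reports survival at high glucose, and our four days describe survival without inhibitor. Nobody has told us about the combination.

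Would some death matter? Counting per neuron plated sounds conservative, since fewer survivors should secrete less. But dying cells and fragmenting neurites shed membrane particles that travel with vesicles through size exclusion and can carry the same markers. Healthy neurons release little, so a modest dying fraction could supply the entire excess. Dividing by survivors would only inflate it. This is a risk rather than a prediction, but nothing we currently measure could exclude it.

Deoxyglucose also disturbs protein glycosylation, which could alter secretion. That deserves a different glycolytic block eventually, though only once we know living cells are responsible.

So I am confident that a doubling would establish only that treated cultures yield more vesicle-sized particles. Before committing the six preparations, we should pilot 4 mM and lower doses in our actual medium, following cell death and neurite integrity through 48 hours. We then use a dose that lowers lactate output without detectable injury, repeating the injury measurements in the harvested wells. If the doubling persists there, we can reasonably call it increased secretion under deoxyglucose.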